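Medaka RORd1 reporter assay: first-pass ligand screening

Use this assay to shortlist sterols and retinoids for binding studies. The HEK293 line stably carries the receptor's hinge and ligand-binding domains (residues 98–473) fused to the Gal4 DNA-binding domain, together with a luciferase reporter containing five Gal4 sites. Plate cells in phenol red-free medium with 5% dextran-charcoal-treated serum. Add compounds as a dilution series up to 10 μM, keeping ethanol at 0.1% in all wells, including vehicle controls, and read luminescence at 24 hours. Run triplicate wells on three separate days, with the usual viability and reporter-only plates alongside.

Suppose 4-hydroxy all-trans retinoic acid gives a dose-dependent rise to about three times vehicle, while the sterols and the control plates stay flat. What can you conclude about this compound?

Your first question should be whether anything in the well could raise the light output without involving the receptor. Ethanol is matched throughout, and omitting phenol red and stripping the serum lower the background of hormone-like compounds. The retinoid itself might stabilise luciferase, change cell number or stimulate the reporter's promoter through the cells' own retinoic acid receptors. Any of those would need to produce a threefold rise while leaving both the viability and reporter-only plates flat, which is unlikely as long as the reporter-only signal is measurable. An indirect effect on the fusion's abundance or its coactivators remains possible, but that is an ordinary limit of a cell-based screen and is what your binding studies will resolve.

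The next question is what the handling does to the compound. Retinoids isomerise in light, oxidise in warm medium and partition onto serum proteins and plastic. Over 24 hours, cells may also convert some of the 4-hydroxy compound to the 4-oxo form or other metabolites. Losses would mostly weaken the response or shift it to higher nominal doses, so they would not explain away a dose-dependent rise. They do mean that the apparent potency is not a binding constant, and that a derivative could contribute to the activity. Fresh stocks and subdued light are sufficient precautions at this stage.

You can conclude that 4-hydroxy all-trans retinoic acid increases transcription through the medaka RORd1 hinge and ligand-binding domain fusion by about threefold in these cells, making it a candidate agonist that belongs on your shortlist. Take it into a direct binding assay with purified ligand-binding domain, ideally alongside all-trans and 4-oxo retinoic acid. The result does not yet establish direct binding or a natural role in medaka, and the flat sterols show only that they did not change reporter activity under these conditions.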